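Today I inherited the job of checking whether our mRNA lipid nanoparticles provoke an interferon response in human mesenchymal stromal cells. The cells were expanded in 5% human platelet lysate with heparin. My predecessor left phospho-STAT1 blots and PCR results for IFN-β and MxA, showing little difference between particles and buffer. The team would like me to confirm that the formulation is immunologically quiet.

I cannot call it quiet until I know the buffer controls were resting. Platelet lysate can switch on this pathway in glioblastoma cells, even at 2.5%. Whether my stromal cells do the same is uncertain, but a raised baseline could conceal a real response, and lysate-only controls would never tell me.

My first move is to split an early passage between lysate and heparin-free 10% fetal bovine serum (FBS). After two or three passages, which may prove too few, I will compare untreated cells at matched density and harvest time, adding an FBS-plus-heparin arm. I want three independent cultures, blotted for phospho-STAT1, total STAT1 and a loading control.

For both transcripts, every 2^(−ΔΔCt) must use the FBS buffer control as calibrator. Giving each medium its own calibrator would set both baselines to one.

I will retest the particles in FBS when its baseline stays low, interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If both media prove equally quiet and responsive, lysate can stay.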